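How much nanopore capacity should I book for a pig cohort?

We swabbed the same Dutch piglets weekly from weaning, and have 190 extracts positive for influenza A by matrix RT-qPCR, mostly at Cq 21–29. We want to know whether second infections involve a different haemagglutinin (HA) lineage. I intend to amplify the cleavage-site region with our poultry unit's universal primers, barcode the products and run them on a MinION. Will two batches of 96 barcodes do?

Best answer: Settle the PCR before booking anything. Universal HA primers validated mainly on bird viruses can miss most European pig swabs, even strong ones, probably through poor primer fit. Extra reads cannot recover a product that never formed, and a lineage that amplifies badly could hide the very switches you want to find.

Make four separate alignments of recent regional sequences: avian-like H1, human-like H1, pandemic H1 and H3. From each, choose a pair spanning about 180–230 bases across the cleavage site, with closely matched 3′ ends and little degeneracy. Combine all eight primers at 0.2 µM each in a one-step RT-PCR, then purify, barcode and compare the reads with lineage references. Make sure your cleanup and read filters retain such short products.

Provisionally expect sequence from most extracts below Cq 30 and few above it. The evidence is limited, so pilot every lineage on your instrument. If labels alone would answer your question, start with lineage-specific multiplex RT-qPCR, and save the MinION for its dropouts and a confirmatory subset.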